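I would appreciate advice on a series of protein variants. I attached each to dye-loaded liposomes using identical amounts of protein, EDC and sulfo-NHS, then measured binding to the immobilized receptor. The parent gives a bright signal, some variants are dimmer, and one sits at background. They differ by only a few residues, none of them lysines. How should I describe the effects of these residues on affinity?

Readings like yours arise from three things together: how much protein reached the liposomes, whether its binding face is exposed, and how well it binds. EDC/sulfo-NHS attaches proteins through whichever amines react. Substitutions elsewhere probably alter lysine reactivity or the approach to the charged membrane, so a variant can keep every lysine, remain functional and still give nothing. That mechanism is unproven, and the evidence covers only one protein family.

For now, write only that the conjugate did not bind detectably. Adding more protein may not rescue it.

Next, remake the whole series, parent included, with one Avi-tag at a terminus distant from the binding face. Label with BirA, clear the free biotin, and verify labeling by gel shift. Attach each protein to aliquots of a single neutravidin liposome preparation. Titrate from roughly 1–4 nM protein with 1 µM lipid, and compare equal molar loadings at or below the peak, alongside wells containing only blocker.

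A restored signal points to the original attachment. For claims about affinity, use SPR or BLI on uncoupled protein, since liposomes report avidity.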